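A fertile mutant fly with normally moving actin cones is easily scored as making sperm normally. Yet the cones, which travel along sperm bundles to separate them, can pass without enclosing each cell in membrane. Many bundles may fail while the rest keep the male fertile.

Stem cells frozen in hydrogel can be passed too soon as well. Nearly all may be alive a day after thawing, only to secrete less and stop growing later, probably because rapid cooling does delayed harm. In both cases, the test is easier than the task it vouches for.

Exercise.

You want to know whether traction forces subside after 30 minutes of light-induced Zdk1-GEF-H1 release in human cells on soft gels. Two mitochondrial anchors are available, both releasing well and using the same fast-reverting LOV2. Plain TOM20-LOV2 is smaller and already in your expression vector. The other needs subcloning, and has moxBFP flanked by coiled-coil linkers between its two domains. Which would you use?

Solution. The anchors seem equivalent only on tests that stop short of removing cargo from the cytosol. Release and reversion correspond to cone movement and next-day survival. Recapture corresponds to enclosed sperm and growing cells, and additionally requires cargo to reach unobstructed anchors. Assuming it could turn continued stimulation into a false finding of mechanical memory.

The analogies cannot rank the constructs, but the plain anchor is known to recapture this cargo inefficiently, probably owing to its tendency to aggregate. Choose the second, and image moxBFP last, because its excitation triggers LOV2. Expect recovery in only about half of cells even so. Record at least twice your target, allow roughly half an hour of darkness, and interpret traction only where cargo has returned to mitochondria, reporting the number excluded.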